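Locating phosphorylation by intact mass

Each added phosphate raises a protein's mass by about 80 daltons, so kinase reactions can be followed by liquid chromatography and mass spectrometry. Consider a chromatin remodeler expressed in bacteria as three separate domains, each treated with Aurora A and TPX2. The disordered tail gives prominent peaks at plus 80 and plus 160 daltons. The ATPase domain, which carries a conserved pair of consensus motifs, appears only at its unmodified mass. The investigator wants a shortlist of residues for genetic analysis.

It is tempting to shortlist only the tail. However, the spectrometer reports only what the kinase could reach. A domain that folds badly in bacteria may stay unmodified while a shorter stretch of it is an efficient substrate, and a correct mass says nothing about folding. The frequency of such misses is poorly known, so test for one directly.

Begin with a map of predicted sites and their conservation, including those inside the ATPase fold, and let the clusters determine construct boundaries. Above all, represent each cluster in or beside the fold twice, with a fragment of roughly 200 residues and a piece of roughly 120 nested within it. Place the ends in loops where possible and retain the residues flanking each motif, even if this means breaking up the domain. Note the solubility of every product.

Run reactions with TPX2 present, alongside kinase-dead, tag-only and no-substrate controls. Estimate phosphate per mole as the sum of each peak's intensity times its phosphate count, divided by the total intensity of that fragment's peaks. Subtract the kinase-dead value. The estimate is approximate because the forms may ionize differently.

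One reproducible, kinase-dependent fragment is enough to advance its region. An unmodified fragment with predicted sites remains unresolved, even if another kinase modifies it, and should be trimmed or given new boundaries. Only failure of short, soluble versions justifies provisional exclusion.

Shortlist conserved sites from all positive regions. Heavy modification of the tail does not make the ATPase sites less likely to matter. Because truncation can expose buried residues, locate each phosphate by tandem mass spectrometry and seek it in native protein. Then test alanine and glutamate alleles in a null background. Failure of both to rescue could mean either structural damage or a need for phosphorylation cycling.

This strategy is less necessary when folded, active full-length protein is available, and it can mislead when recognition requires a distant docking site.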